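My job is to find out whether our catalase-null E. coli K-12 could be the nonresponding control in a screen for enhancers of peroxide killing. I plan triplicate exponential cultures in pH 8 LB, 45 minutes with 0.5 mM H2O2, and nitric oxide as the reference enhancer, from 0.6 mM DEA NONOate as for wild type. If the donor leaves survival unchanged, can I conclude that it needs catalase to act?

I would be reading one net effect, at a dose chosen for cells that still have the main target. That is safe only if everything the compound does pushes the same way. If a harmful action levels off early while a helpful one keeps growing, a large dose can add up to nothing once the main target is gone.

Does NO fit? It stops respiration at only about 0.03 mM donor, favouring iron reduction and Fenton damage. Nearly complete catalase inhibition takes twenty times that, which explains our usual dose. It also protects against peroxide, perhaps by tying up iron, though that is unproven. In the mutant I would keep the protection and lose the reason for dosing high. Unchanged survival would probably be a false negative, and I would build the screen around a "nonresponder" that responds.

So I couldn't draw that conclusion, since the wild-type dose can mask catalase-independent sensitization. I'll try 0.06 mM donor with 0.5 mM H2O2 first, even though that donor dose is weaker in wild type. Then I'll cross 0, 0.06, 0.15 and 0.6 mM donor with 0, 0.25, 0.5 and 0.75 mM H2O2. I'll call the strain unresponsive only if no combination kills more than its separate treatments predict.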